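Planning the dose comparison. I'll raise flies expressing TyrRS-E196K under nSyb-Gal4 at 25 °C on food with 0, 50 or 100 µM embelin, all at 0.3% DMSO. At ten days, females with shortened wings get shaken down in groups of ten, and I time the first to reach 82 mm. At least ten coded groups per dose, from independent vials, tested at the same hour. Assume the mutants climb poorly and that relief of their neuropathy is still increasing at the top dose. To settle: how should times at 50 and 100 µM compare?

The readout is a time, so better climbing gives a smaller number. Mutants on vehicle should be slow, and relieving their neuropathy should get the leading fly to 82 mm sooner. If relief is still increasing at the top dose, 100 µM should restore more function than 50 µM. Since the mutants start out climbing poorly, there should be room for that improvement to show.

Could the treatment simply make any fly faster, regardless of neuropathy? DMSO is at 0.3% in all three foods, so whatever it does is shared and cannot create a difference between doses. A general stimulant effect of embelin itself would matter for deciding how much of an improvement to attribute to rescue. However, nothing here points to one, and increasing relief is already the premise. Any added stimulation would also shorten times, widening the expected gap. To reverse the order, embelin would have to slow the flies at 100 µM by more than the extra relief speeds them up, and I have no reason to assume that.

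Each group gives one observation, the time of its fastest fly, so there are at least ten independent values per dose. The first finisher reflects the best performers in a group, but groups are all the same size and the measure is comparable across doses. Age, sex, wing treatment, temperature and testing hour are matched, and coding keeps my expectations out of the timing.

The size of the gap cannot be predicted from the concentrations. Doubling the dose need not double the benefit, and individual groups may overlap even when the averages differ.

Flies on 100 µM embelin should reach 82 mm in less time, on average, than flies on 50 µM, with the vehicle flies slowest of all.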